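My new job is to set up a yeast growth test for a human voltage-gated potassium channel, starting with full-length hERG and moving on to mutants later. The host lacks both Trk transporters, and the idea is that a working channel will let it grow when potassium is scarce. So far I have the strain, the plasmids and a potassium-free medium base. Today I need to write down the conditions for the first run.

My instinct is to make selection stringent, at 1 mM KCl or less, but that would starve cells with good channels too. hERG helps only a little, probably because yeast's very negative membrane potential keeps it largely closed. Its useful range is about 5–10 mM. I therefore want the host to be only just short of potassium, so that a little extra influx tips it into growth.

The first run should be a ladder of 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM in my own inducing medium at pH 6.0. I will take hERG and empty-vector cells from 100 mM cultures, wash them, seed at OD 0.05, and watch for four to five days at room temperature. Comparing slopes of ln(blank-corrected OD), I will keep the rung where hERG reliably gains most and the vector has not yet started growing. My guess is 7.5 mM.

Other groups have had uneven results, so I will trust that figure only after my own controls separate. The mutants can wait until then.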